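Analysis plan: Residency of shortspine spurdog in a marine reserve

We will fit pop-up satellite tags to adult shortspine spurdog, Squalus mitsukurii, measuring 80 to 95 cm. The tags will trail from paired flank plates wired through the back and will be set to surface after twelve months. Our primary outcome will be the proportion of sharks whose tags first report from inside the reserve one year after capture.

The usual approach wires the plates through muscle behind the first dorsal fin, but in common spurdog such wires can work out after roughly six to seven months. Similar losses here would remove our twelve-month positions.

Retention in our species is uncertain, so we will run a pilot and recover early tags. We will first try forward plates, with the front wire crossing the cartilage at the first dorsal spine's base, clear of the vertebrae. If assemblies detach intact, we will re-examine the wire path and move release and outcome to before those losses. If they hold, we will analyse residency at twelve months.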